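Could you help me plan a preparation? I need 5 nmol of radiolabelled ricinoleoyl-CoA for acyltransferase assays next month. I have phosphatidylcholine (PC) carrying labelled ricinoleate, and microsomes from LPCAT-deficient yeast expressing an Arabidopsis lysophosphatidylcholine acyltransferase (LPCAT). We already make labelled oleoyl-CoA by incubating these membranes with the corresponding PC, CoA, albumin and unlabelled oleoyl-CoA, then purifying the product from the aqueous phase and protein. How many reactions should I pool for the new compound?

Do not scale up from your oleoyl-CoA yield. Yeast thioesterases hydrolyse ricinoleoyl-CoA about five times faster, and albumin (BSA) barely protects it. Unlabelled oleoyl-CoA will not rescue it either. Nearly all the released ricinoleate will be free acid in the chloroform you normally discard, so plan your preparation around that fraction.

1. Check stability by incubating each acyl-CoA with empty-vector microsomes at your working BSA concentration. A little unlabelled ricinoleoyl-CoA will serve if you can measure its loss.
2. Deliver 9 nmol labelled PC to freeze-dried microsomes containing about 40 µg protein. Add 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. Incubate for an hour at 30 °C.
3. Run an empty-vector control alongside, and another reaction with the CoA scavenger dithionitrobenzoic acid (DTNB) in excess over free thiols. DTNB should leave only traces of product unless a CoA-independent enzyme, such as a phospholipase, is responsible. Simply omitting CoA is inadequate because thioesterases regenerate it from oleoyl-CoA.
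4. Extract with acetic acid and chloroform/methanol. Keep both phases and the denatured BSA, which holds most of the acyl-CoA.
5. Separate the chloroform lipids by thin-layer chromatography and count the free ricinoleic acid.
6. Wash the aqueous phase and protein three times with chloroform. For this analytical run, saponify, acidify, extract, separate and count their fatty acids.
7. Calculate transfer as (acyl-CoA dpm + free acid dpm − empty-vector dpm) / specific radioactivity. Only surviving acyl-CoA counts as direct preparative yield, and you should expect traces.
8. Recover the free acid from further reactions and convert it separately to its CoA ester, chemically or with an acyl-CoA synthetase. Pilot this conversion first.

The number of reactions to pool is 5 nmol divided by the product of the nmol of free acid recovered per reaction and your fractional conversion yield after purification.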